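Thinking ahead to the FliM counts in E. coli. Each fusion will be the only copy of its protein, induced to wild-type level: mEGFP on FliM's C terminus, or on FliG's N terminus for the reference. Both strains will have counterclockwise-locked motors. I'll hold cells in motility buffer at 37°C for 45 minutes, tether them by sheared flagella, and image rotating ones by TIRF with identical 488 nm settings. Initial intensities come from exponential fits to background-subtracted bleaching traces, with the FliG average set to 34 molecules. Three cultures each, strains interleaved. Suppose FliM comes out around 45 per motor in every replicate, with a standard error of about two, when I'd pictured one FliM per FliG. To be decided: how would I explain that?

Initial intensity scales with the number of mEGFP molecules, so this method measures FliM relative to FliG. The fluorophore, maturation time and imaging are shared. FliM sits a few nanometres deeper in the cell, but against an evanescent depth of roughly 100 nm, that would dim it by only a few percent and cannot create an excess.

I would therefore read 45 as real, about 1.3 FliM per FliG, with the absolute count resting on the assumed 34. One-to-one stoichiometry isn't obligatory, because FliM exchanges with a cytoplasmic pool and is retained better in counterclockwise motors. The likely explanation is that these locked motors have remodelled to hold roughly eleven extra FliM subunits.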